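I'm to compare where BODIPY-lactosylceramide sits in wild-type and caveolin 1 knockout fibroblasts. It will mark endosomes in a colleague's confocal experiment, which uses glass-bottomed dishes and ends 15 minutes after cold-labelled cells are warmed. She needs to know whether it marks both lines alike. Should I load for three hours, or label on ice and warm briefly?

A light, short test can miss a component that matters only under strain. A peptide that unanchors a sodium channel looks inert in resting neurons, for instance, yet lowers conductance in sensitized ones. Likewise, these knockouts can missort lipid after hours of excess while looking normal early. Labs disagree about that, so anyone studying it should check their own clones.

But to mislead me, the late defect would have to bear on my question, and her experiment is over at 15 minutes. Nothing that develops hours later can change her images. I'll bind the probe on ice, wash, warm for 15 minutes and compare the lines on her microscope.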